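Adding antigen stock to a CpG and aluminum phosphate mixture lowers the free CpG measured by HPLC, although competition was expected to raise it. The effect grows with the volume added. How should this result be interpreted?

The likeliest interpretation is that the antigen, or something in its buffer, is pulling CpG out of solution. Aluminum phosphate is negatively charged near neutral pH and usually binds CpG weakly, so there may be little bound CpG to displace. First confirm that the drop survives correction for dilution by comparing free mass rather than concentration.

If it does, I would suspect the stock buffer first. An acidic stock can push a weakly buffered gel toward or below its point of zero charge, often around pH 5, which favors CpG binding. Calcium or magnesium can also bridge CpG to the surface. If the stock contains the detergent LDAO, carryover may precipitate free CpG, even at pH 7 with nothing visible, though evidence is mixed and you should test it in your buffer. The next candidate is the antigen itself, since a protein with positively charged patches can tether CpG to the gel or precipitate with it. Finally, soluble complexes can shrink the free HPLC peak by eluting elsewhere or sticking to a sample filter. All of these would grow with the volume added.

To separate them, add formulation buffer, antigen stock or an equal volume of the stock's protein-free ultrafiltrate to CpG, each with and without gel. Keep the final volume constant, measure the pH and process all six tubes identically. Ultrafiltrate includes carryover from purification, but the membrane can retain micelles, so test any LDAO separately at its final concentration. Compare everything with CpG free of both detergent and gel.

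If the ultrafiltrate or LDAO reproduces the drop, the buffer is responsible, and exchanging the antigen into LDAO-free formulation buffer should fix it, provided it stays soluble. A drop that requires both protein and gel indicates co-adsorption. A drop that requires protein but no gel indicates complexation or assay interference, so compare spun and unspun samples and try higher salt to release the CpG.

Before reporting the missing CpG as adsorbed, extract the pellet with concentrated phosphate or dissolve it in citrate, alongside a spiked control, and check that pellet plus supernatant accounts for roughly 90 to 110% of the input. Precipitated CpG also pellets, so gel-free recovery must be complete too. Reproducible co-adsorption can be useful because it delivers antigen and CpG together, whereas precipitation calls for changing the detergent, salt, pH or ratio.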